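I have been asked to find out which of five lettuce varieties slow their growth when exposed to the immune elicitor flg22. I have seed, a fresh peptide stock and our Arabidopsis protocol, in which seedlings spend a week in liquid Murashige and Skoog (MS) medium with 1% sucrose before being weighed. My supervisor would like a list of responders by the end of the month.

I need to settle the medium first. In poppy, 1% sucrose can hide flg22 growth inhibition, so copying our recipe might make responsive lettuce look insensitive. The evidence is limited and may not extend to lettuce, which means I must test it. Arabidopsis cannot answer this for me, because it responds despite the sugar and only shows that my peptide works.

I will germinate seed on solid MS, then give seedlings water or 5 µM flg22 in liquid MS containing either 0% or 1% sucrose. MS strength will be identical, and no wells will be refreshed. After a week I will weigh at least eight seedlings per combination, then repeat with a new sowing.

For each variety, medium and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). I will screen in whichever medium gives healthy controls and repeatable inhibition. If a variety still shows nothing, I will check its reactive oxygen burst with luminol on leaf discs before listing it as a nonresponder.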